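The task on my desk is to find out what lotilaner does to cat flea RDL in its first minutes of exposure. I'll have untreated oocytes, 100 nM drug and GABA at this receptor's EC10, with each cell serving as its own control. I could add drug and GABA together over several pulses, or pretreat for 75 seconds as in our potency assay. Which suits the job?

Variable expression is what colleagues will ask about, but normalizing within cells takes care of it. The larger issue is that one option lets the action begin well before the readout does. Anything that comes and goes in that interval is lost. Microscopists meet this with PP7 protein, which for unknown reasons leaves its RNA target within seconds in cells, so that infrequent images miss most binding events.

During pretreatment there would be no GABA, and thus no evoked current to report what the drug was doing. I could end up overstating early block, or missing a phase of enhancement altogether.

I have a specific reason to suspect the latter. On unexposed Drosophila RDL, 100 nM lotilaner arriving with 1 μM GABA gives a first peak near 130% of control, and only then peaks near 70%. Whether the flea receptor does this has to be tested.

I'll add them together, then. Five 30-second control pulses at one-minute intervals will precede five drug pulses, each scored alone for peak and end current against the last control. In other fresh cells, fipronil should inhibit during the first pulse, and the inactive enantiomer should stay within about 10% of baseline. I'll claim an overshoot only if lotilaner's first peak reproducibly exceeds both baseline and the enantiomer's.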